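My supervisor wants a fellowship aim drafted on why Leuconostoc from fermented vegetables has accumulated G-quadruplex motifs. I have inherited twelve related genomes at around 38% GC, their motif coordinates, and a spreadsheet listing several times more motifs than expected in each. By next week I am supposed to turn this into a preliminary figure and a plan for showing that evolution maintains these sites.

The customary expectation comes from scrambling an entire genome, which destroys any kilobase-long G-rich regions where motifs would arise unaided. If the spreadsheet was made that way, I could be proposing to explain an accumulation that regional base content already predicts. Even a huge fold excess offers no protection.

So I'll recalculate before drafting. Each successive kilobase gets its own dinucleotide-preserving shuffle and stays in position. I'll search both strands of 1,000 rebuilt genomes and take p as (1 + those with at least the real count)/1,001. My figure will show log2((observed + 0.5)/(null mean + 0.5)) at both scales, with the argument resting on the local one. Since 1 kb isn't a proven optimum, I'll also try 200 bp, remembering that it may absorb real signal.

If the excess goes, the aim should ask about the G-rich regions, though the motifs could still be functional. If it stays, selection remains untested. I'd then propose aligning orthologous regions and comparing how often guanine runs remain intact inside motifs and elsewhere in those regions.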